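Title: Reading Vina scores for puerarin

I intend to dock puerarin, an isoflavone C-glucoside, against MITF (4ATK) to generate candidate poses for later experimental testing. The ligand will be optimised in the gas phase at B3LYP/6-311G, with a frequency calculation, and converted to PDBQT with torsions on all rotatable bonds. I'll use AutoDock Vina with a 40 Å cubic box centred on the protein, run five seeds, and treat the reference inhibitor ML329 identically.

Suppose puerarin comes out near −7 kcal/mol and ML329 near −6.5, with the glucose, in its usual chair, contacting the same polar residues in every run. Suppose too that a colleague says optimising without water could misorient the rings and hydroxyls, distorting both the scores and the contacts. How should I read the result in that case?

I'll follow the molecule from optimisation into docking. Without water, puerarin will tend to turn its hydroxyls inward to make internal hydrogen bonds, and may favour different angles between its rings. But Vina then resamples the rotatable bonds, including those to the glucose and phenyl ring. Its standard scoring also ignores partial charges and the direction of hydroxyl hydrogens. What survives is mainly bond lengths, angles and ring pucker. A wrong sugar pucker could matter because Vina keeps it rigid, but this glucose is in its usual chair. The remaining solvent-dependent differences should be too small to alter the interpretation.

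I'm more cautious about the 0.5 kcal/mol gap. Vina's errors against measured affinities are roughly 2 kcal/mol or more, and they needn't cancel between chemically different ligands. Recurring contacts across five seeds show that the search is reproducible within this box and rigid receptor, though they cannot establish that puerarin binds there in solution.

I'd therefore keep the result as a reasonable candidate pose, with puerarin and ML329 scoring comparably and no evidence that either binds more tightly. The gas-phase optimisation is unlikely to have distorted the scores or contacts appreciably, and I wouldn't redo it with solvent. I'd take the recurring polar residues forward as hypotheses for a direct binding assay and mutagenesis, as you intended.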